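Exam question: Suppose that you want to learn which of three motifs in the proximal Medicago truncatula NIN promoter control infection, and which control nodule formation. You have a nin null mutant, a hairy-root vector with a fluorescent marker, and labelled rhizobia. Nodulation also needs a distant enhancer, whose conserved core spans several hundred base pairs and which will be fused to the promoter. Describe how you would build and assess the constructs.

Model answer: Each mutation will be judged against a gene rebuilt from selected pieces, so the answer depends on how well that starting gene works. If it only just supports a process, losing a modest contribution can stop the process altogether, and a helpful motif is scored as indispensable.

Here the open choice is how much DNA to take around the enhancer core. Too little might cause an infection motif to be credited with organogenesis too. This happens at Lotus japonicus NIN, where mutating the Cyclops-binding element eliminates nodules with a 1-kb enhancer fragment but spares them with 5 kb. The flanks may provide extra binding sites or suitable spacing. For Medicago this is a suspicion to test, and the Lotus length may not transfer.

I would therefore first fuse the intact promoter to two enhancer fragments, one of about 1 kb and one with a couple of kilobases of native flank on each side. For each, I would record the fraction of transgenic root systems with infection threads, with any nodules, and with infected nodules, confirming infection by sectioning. The three mutations would go into whichever version comes closest to wild type on every measure. Any mutation that abolished both processes would be retested with a longer fragment before I called its motif essential for both.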